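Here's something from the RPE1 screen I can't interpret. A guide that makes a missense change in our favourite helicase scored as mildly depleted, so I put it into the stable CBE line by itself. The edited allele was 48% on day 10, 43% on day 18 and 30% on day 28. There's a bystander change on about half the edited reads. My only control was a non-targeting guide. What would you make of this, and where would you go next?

It could be a modest fitness cost, consistent with the screen, but you can't yet pin it on your missense change. I'd consider three explanations:

- The helicase edit slows growth, through the intended change, the bystander or both.
- Cells with high editor activity are being outgrown by poorly expressing, unedited cells. With a constitutive CBE, even neutral edits can decline from about three weeks, which fits your timing but needs checking in RPE1. A non-targeting guide can't reveal this, because it leaves no edit to follow.
- The guide has a harmful off-target edit.

First, split your existing reads into intended only, bystander only, both, indels and unedited, and check whether the bystander is silent. If intended-only alleles hold steady while double edits fall, suspect the bystander. If all edited classes fall, general editor burden remains possible.

Then repeat in three independent infections, sampling on the same days plus day 14. Include a guide making an efficient neutral edit, one introducing an early stop in the helicase and, if possible, a second guide making your change. Maintain editor selection and compare changes in allele frequency per population doubling, giving most weight to the period when the neutral edit is stable, probably around days 10 to 17. A similar decline in the neutral edit points to editor burden, which transient editor mRNA should avoid.

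If the effect holds up, or the two changes can't be separated, install each alone by prime editing or HDR alongside a silent control. Rescue with guide-resistant wild-type cDNA would support loss of function. Freeze cells now, while edited ones are still plentiful.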